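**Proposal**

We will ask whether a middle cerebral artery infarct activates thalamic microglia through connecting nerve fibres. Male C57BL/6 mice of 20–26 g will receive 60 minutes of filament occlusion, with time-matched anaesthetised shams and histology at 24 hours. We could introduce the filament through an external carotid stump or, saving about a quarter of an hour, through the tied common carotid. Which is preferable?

**Review**

Anaesthesia might itself affect microglia, but your shams account for that. My concern is that one option cuts off more than the thing under study. When two functions rely on the same structure, removing it makes one appear responsible for both losses. Stripping all aromatic residues from disordered parts of the protein TDP43 makes its droplets seem necessary for RNA splicing, whereas a narrower change abolishes droplets and mostly preserves splicing.

Here the carotid also sustains the posterior cerebral artery in roughly half the animals. Tying it can infarct the thalamus directly and approximately double lesion volume. You would read local ischemia as signalling from afar.

Choose the stump, and keep the common carotid open throughout. Specify a 1.5 mm coating, because a long one can obstruct the posterior artery anyway. Tie the pterygopalatine artery to reduce collateral flow, releasing it when the filament comes out. Not every laboratory finds the same thing, so include a check for thalamic and hippocampal infarcts before scoring microglia.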